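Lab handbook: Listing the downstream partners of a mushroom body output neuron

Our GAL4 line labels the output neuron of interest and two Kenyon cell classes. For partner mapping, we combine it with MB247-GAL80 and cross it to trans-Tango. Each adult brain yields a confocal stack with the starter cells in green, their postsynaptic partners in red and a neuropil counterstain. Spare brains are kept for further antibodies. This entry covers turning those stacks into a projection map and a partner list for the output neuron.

A list made straight from the red channel could credit the output neuron with partners of Kenyon cells. GAL80 may silence one class and fail in another, probably because GAL80 and GAL4 levels vary. Any class left active can contribute both green fibers and red partners.

1. Give the output neuron and both Kenyon cell classes a column on the scoring sheet. The genotype tells you only which cells were meant to be silenced, and there is no general failure rate to rely on.

2. Identify the green somata in every brain, using position and counterstaining. Include the whole Kenyon cell body region around the calyx, since a cropped stack can conceal starter cells.

3. Strike a class off only when counterstained brains show that it lacks the green reporter. Inspect its lobes as well as its somata. This is the most important decision, because every later assignment depends on it.

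4. Trace any surviving Kenyon cells first, through the calyx, peduncle and lobes. Their known anatomy lets you account for their signal. One missing branch does not rule out a class, as fine fibers can be invisible.

5. Assign the remaining green branches provisionally to the output neuron. Leave intermingled fibers within a lobe unassigned, because exclusion requires anatomy that can be told apart.

6. Confirm the arbor with independent, narrower drivers, paying particular attention to its tips. Mixed labeling can make an axon appear to enter a region that it only approaches. A weak split-GAL4 may need a bright cytosolic reporter such as 20xUAS-6xGFP.

7. Inventory the somata in those lines too, since they can include extra cells or miss some target cells.

8. Repeat trans-Tango with the checked drivers and give most weight to recurring partners. Mark those seen only alongside green Kenyon cells as unconfirmed, because red labeling does not reveal which starter induced it.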